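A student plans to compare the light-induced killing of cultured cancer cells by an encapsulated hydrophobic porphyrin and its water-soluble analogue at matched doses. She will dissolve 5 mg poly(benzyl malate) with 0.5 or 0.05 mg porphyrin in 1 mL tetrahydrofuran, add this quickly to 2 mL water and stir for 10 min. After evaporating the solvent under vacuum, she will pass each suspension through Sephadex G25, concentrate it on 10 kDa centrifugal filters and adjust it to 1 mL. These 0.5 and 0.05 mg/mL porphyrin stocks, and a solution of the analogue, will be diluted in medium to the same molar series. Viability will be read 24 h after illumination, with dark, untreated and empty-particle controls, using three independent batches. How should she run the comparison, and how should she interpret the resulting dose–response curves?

If these curves gave the wrong ranking despite clean controls, I would first suspect the dose axis. The stocks are called 0.5 and 0.05 mg/mL because that much porphyrin went in, but nobody measures what comes out. Hydrophobic porphyrin can precipitate outside the particles and stay on the Sephadex, and whole particles can stick to the column or filter. Adjusting to 1 mL restores only the volume, while the soluble analogue suffers none of these losses.

Would that matter? Half recovery would double the apparent IC50, and I find losses of that order quite plausible, with different recoveries at the two loadings. Dark, untreated and empty-particle controls would reveal nothing, and three batches could repeat the same loss.

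I also wonder about self-quenching at the higher loading, but that would be a real property of the formulation, which she can recognise only once the doses are known.

I would have her dissolve a dried aliquot of every final stock in tetrahydrofuran, measure porphyrin absorbance against standards containing polymer, and dose by that value. She should use identical illumination and match empty particles to each polymer dose, which differs roughly tenfold between loadings. The IC50 values then compare whole formulations, including uptake and photochemistry. On nominal doses, the particles will probably look less potent than they are, so weaker killing would not show that encapsulation reduces activity.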